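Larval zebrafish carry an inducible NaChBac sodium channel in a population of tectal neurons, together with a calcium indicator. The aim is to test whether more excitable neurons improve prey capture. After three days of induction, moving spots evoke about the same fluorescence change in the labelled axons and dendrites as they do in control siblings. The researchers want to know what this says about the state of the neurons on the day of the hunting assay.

Begin with what produces the fluorescence. As a rough accounting,

calcium signal ≈ g × (aN + P),

where N is the spike count, a is calcium entry per spike, P is entry during slow depolarisations, and g is a local gain.

Equal signals imply equal spike counts only if the other terms stay fixed. NaChBac can produce long plateaus, raising P, and days of expression allow g to change. N can therefore approach zero while axons and dendrites look normal. This mechanism is inferred from fly Kenyon cells. NaChBac excites some other neurons, so the outcome in fish must be measured.

The procedure follows from these terms.

1. Since fluorescence cannot isolate N, count spikes electrically. Since the cells change over time, make somatic whole-cell recordings in vivo on the assay day. Use about ten cells each from expressing larvae and identically induced siblings without the channel.
2. Excitability is output for a given input, so fix the input. From about −60 mV, deliver one-second steps from −40 to +100 pA, 10 pA apart, adjusting the range until controls fire dependably.
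3. To separate N from P, count only fast, narrow spikes, inspect the traces, and tally plateaus over 100 ms apart. Compare rate against current, peak rate and input resistance. Similar resistance makes leak an unlikely explanation.
4. To establish that the channel works, voltage-clamp from −100 mV to levels up to +30 mV. After a 50 ms moving median, subtract the final 100 ms current from the inward peak in the first 100 ms. Repeat without recordings below 0.8 GΩ, adapting that fly threshold to these cells.
5. If electrodes are impractical, use somata, where reduced responses can persist despite recovery elsewhere. Average ΔF/F across all of them without a response threshold.

The spike curve settles the question. An upward shift shows excitation. A downward shift shows suppression, whatever the axons report, and calls for another tool tested in the same way.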